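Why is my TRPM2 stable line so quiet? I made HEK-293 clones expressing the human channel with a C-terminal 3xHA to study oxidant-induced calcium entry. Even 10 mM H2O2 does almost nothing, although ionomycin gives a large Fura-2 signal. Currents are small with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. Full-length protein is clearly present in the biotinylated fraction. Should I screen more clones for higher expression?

Best answer: A surface band shows that a channel has arrived, but says nothing about whether it can open. Human TRPM2 ending in triple HA arrives at full size yet responds very poorly to both of your stimuli, probably because the tag upsets its NUDT9H domain. More clones would give you the same impaired protein.

Reamplify the coding region without its native stop, using a reverse primer that encodes a single HA and then a stop, ahead of the cloning site. Verify the frame and that the vector's repeats are now untranslated. This should bring back most of the activity.

Before making another line, transiently express the new plasmid alongside untagged and mock controls, because nobody should assume a perfect rescue from the sparse evidence available. Compare peroxide responses, then peak current per picofarad at 0.2 and 0.6 mM ADP-ribose with your present calcium concentration. Also make sure your antibody picks up the lone epitope in the surface fraction. If it struggles, increase the loading and resist adding copies.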